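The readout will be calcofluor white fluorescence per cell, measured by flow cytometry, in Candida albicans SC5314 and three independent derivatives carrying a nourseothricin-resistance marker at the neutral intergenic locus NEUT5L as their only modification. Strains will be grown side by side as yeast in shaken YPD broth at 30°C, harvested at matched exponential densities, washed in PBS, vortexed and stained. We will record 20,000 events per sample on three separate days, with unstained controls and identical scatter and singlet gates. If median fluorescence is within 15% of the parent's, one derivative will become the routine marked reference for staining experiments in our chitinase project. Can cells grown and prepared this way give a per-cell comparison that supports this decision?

I need fluorescence per event to mean the same thing in the parent and the derivatives, so my first concern is what counts as an event. Candida can form filaments and aggregates, but shaken YPD at 30°C favours yeast, and vortexing and singlet gating should remove most loose clumps. Mothers with attached buds will still pass as single events. That raises the signal per event, but matched exponential cultures should contain similar proportions of them.

Could the chitinase connection make this worse? Chitinase mutants can fail to separate after division, leaving chains that vortexing won't break and gating would selectively discard. However, the strains being compared carry only a marker at a neutral locus, so I have no mechanism for a separation defect here.

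Next I consider size and age, since larger cells have more wall and older mothers have more chitin-rich bud scars. Side-by-side growth and matched harvest densities should equalize both, and the median resists a small bright tail. If transformation had incidentally altered size or wall composition in one clone, the resulting shift would be a real reason to reject it, and three independent derivatives allow such a clone to stand out.

That leaves the measurement itself. Washing removes the broth, unstained controls reveal autofluorescence, and all strains receive the same staining. With 20,000 events, even a 50% spread in fluorescence gives a sampling error on the median of only about 0.5%. Variation between preparations will probably be larger, but comparing each derivative with its same-day parent on three days will show how it compares with the 15% margin.

None of these concerns undermines the comparison. Cells prepared this way can support the decision, so I would go ahead as planned and adopt a derivative that meets the criterion.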